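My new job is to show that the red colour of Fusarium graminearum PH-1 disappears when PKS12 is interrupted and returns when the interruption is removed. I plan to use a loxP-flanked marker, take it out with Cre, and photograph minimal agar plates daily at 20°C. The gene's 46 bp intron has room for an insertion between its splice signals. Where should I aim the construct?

I need to design for the allele left after excision. The full cassette switches PKS12 off either from the intron or from just upstream of the start codon, so white colonies would tell me nothing about reversibility.

Cre leaves 34 bp of loxP behind. In this short intron, that scar can substantially impair pigment production even with the donor, branch point and acceptor preserved. Its inverted repeats might fold near the branch point, or the extra length might be responsible. Going upstream keeps the intron intact either way, and the scar there can be nearly harmless.

So I will insert 7 bp before the start codon, confirm integration and colour loss, and single-spore purify twice. After Cre treatment I will identify excisants by three-primer PCR.

Because results differ between labs, each photograph will include equal plugs of excisant, wild type and disrupted parent, letting me compare both onset and depth of red. I expect the colour to come largely back. I will order the upstream homology arms now, and use scarless replacement if the excisants stay clearly pale or late.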